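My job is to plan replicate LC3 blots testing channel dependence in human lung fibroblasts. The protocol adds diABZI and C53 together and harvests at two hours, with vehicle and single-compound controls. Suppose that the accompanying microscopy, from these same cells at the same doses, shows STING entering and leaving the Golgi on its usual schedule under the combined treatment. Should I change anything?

Adding both compounds at once misleads when it holds STING back from the Golgi, as it can in fibroblasts even with TBK1 still phosphorylated. Lost lipidation then cannot be pinned on the channel. That behaviour varies from lab to lab, so local imaging decides the matter.

Here the microscopy covers my cells, my doses and my order of addition, and STING travels normally. I have no stall to avoid. I will run the protocol as written and read a loss of lipidation as support for channel dependence.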